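To see where a protein sits on a bacterial spore, you can supply a fluorescent version on a plasmid. Nearly every spore may keep the plasmid's resistance marker, yet many stay dark, possibly because copy numbers vary. Labelling also takes expression, maturation and attachment. Meeting one requirement tells you little about the rest.

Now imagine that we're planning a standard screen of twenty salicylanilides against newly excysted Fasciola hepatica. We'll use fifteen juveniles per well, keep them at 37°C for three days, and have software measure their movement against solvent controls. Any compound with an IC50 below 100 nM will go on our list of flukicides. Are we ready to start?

Ask yourselves whether we're measuring the thing that we intend to announce. We're measuring something that takes less to achieve, and whenever you do that, the partial successes get added to the full ones.

The resistance marker, for us, is a fluke that has stopped. The glowing spore is a fluke that has died. So I'd suspect that our list will include compounds that merely paralyse. And can a strict potency cutoff save us? No. Niclosamide would pass it, yet can leave juveniles alive after three days at about a thousand times its IC50. Triclabendazole, with an IC50 near 1.5 µM, would fail it, yet kills susceptible juveniles at 40 µM.

So keep the screen, but call its hits motility inhibitors. Neither potency nor perfect stillness measures killing. After the last reading, wash those same flukes and give them 0.5 µg/mL fluorescein diacetate with 4 µg/mL propidium iodide, for twenty minutes at 37°C in the dark. Green alone means viable, and red alone means dead. Include the weaker inhibitors too, and write "flukicide" only where the stain confirms death.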